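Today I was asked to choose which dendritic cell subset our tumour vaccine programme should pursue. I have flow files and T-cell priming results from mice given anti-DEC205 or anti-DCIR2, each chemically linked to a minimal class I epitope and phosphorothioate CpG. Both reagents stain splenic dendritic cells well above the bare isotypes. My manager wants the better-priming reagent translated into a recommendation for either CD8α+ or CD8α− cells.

I can only credit a subset if the antibody determined where the vaccine went. A minimal epitope may bind dendritic cells independently, even in the cold, and attached CpG can make targeted and control conjugates stain almost alike. Bare isotypes reveal neither effect.

Before recommending anything, I need isotypes with matching cargo loads. I will stain both subsets at a subsaturating dose, adding competitors 15 minutes beforehand: unlabelled antibody at 100 µg/ml, free peptide at 15 µM and non-stimulatory phosphorothioate oligonucleotide at 5 µM, singly and combined. Median fluorescence gives me the fraction blocked, (unblocked − blocked)/(unblocked − background).

If free peptide reduces staining, I will request longer peptides or preferably full-length antigen fusions, then recheck them with CpG attached. Peptide binding is documented for just one epitope here, so ours needs its own test.

The decision also requires uptake and priming in mice against the loaded isotypes, which could even prime better than the targeted reagents. Until then, I can rank the two vaccines but cannot say which subset is responsible.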